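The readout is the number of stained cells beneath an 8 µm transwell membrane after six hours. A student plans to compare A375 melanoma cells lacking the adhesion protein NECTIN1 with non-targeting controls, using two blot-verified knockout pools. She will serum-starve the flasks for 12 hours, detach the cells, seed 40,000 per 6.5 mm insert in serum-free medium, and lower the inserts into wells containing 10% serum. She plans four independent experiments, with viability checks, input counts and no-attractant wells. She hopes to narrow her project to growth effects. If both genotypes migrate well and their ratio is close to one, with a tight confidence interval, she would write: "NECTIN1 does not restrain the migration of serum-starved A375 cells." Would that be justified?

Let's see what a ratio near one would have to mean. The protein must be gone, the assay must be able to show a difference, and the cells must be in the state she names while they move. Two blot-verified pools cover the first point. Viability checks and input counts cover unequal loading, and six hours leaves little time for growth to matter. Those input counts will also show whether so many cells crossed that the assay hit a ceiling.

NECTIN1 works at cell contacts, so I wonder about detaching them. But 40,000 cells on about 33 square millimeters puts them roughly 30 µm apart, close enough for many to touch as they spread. Touching is only the beginning of a junction, though, so the order of events matters. The cells must land, spread, find neighbors and anchor those contacts to actin, while the serum below attracts them from the first minute. If they leave before that assembly is finished, the controls have NECTIN1 but nothing holding them together, and she is comparing two populations that both lack junctions.

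The protocol alone doesn't tell us which process is quicker. The answer comes from a small amount of experimental evidence: without time to form a layer, control A375 cells generally migrate up to about the knockout level, and the restraint appears when they have been starved in contact and left undisturbed. Her anticipated result is thus quite compatible with a real effect, however narrow the interval.

I'd tell her not to write that sentence or narrow the project yet. She should seed her 40,000 cells first and do the 12-hour starvation in the insert, serum-free above and below, and only then lift it into 10% serum for the six-hour run. One extra control insert, stained for N-cadherin or α-catenin when the gradient would start, will show whether junctions have formed. If they have and the genotypes still match, she has a meaningful negative result for those conditions.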